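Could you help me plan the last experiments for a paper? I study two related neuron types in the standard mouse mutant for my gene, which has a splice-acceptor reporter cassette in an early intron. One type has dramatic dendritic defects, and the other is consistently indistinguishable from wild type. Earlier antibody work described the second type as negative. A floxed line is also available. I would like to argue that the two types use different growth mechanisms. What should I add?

Your cassette sits in an intron, so the coding exons are probably all still there. Occasional splicing around it could provide enough protein for the second type, making a common mechanism look specific. The dramatic defect in the first type cannot exclude this.

Put your effort into a true null. Check that recombining the floxed allele disrupts the coding sequence early, then breed carrier males to Sox2-Cre females. Backcross the deletion carriers, selecting against Cre, and intercross them. Plan on 40 pups for about a 90% chance of at least six nulls and six wild types, assuming normal survival. Establish by western blot that the protein is gone. Then measure both neuron types beside your current mutant at equal age and background, without pooling heterozygotes with controls.

While the mice breed, question that antibody result. Follow expression through development using single-cell sequencing or a tagged allele, and include the dendrites when imaging. Also test your mutant for normal transcript and full-length protein, since I am only inferring leakage.

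Argue for different mechanisms only if the second type stays normal in the null.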